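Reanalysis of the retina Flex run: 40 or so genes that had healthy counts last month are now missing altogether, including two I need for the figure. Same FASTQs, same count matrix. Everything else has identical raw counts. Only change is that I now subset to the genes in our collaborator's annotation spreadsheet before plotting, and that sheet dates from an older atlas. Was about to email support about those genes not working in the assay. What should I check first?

Check the gene names in the spreadsheet first, and hold off on the email. Those genes had healthy counts in this same matrix, so the assay detected them and the new subsetting step is dropping them. Most likely the older atlas uses symbols that have since been renamed.

Confirm that your two figure genes are in the unsubsetted object, then use setdiff to list the matrix genes absent from the sheet. Take their Ensembl IDs from features.tsv.gz, look up previous symbols in HGNC or MGI, and search the sheet for those. If they turn up, it's a naming mismatch. If not, the atlas may simply have omitted them. Also look for capitalization differences, trailing spaces and Excel turning names such as SEPT7 or MARCH1 into dates.

The lasting fix is to match on Ensembl IDs with version suffixes removed. If the sheet has only symbols, map them to IDs once and review ambiguous aliases by hand. Then join the annotations onto your full gene list, keeping unmatched genes, and have the script print whatever fails to match.

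For the figure, you can plot both genes from the full object today. If you normalized after subsetting, redo that on the full matrix, since dropping genes changes each cell's total.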